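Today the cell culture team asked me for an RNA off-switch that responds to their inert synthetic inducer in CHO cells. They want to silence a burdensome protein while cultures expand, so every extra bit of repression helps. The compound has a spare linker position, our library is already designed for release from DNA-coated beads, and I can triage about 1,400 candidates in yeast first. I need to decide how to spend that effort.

Capture-SELEX is tempting, since release favours RNAs that change shape. But getting onto the beads is a selection too. Anything that tucks its docking sequence into its fold goes out with the wash, and that might be the repressor they need.

The linker lets me cover that gap. Half the library gets around seven capture rounds. The other half gets around ten on inducer-coupled resin, with preclearing, twelve-volume washes and 500 µM free compound for elution. I'll bank each round.

I'll sample about 100 expressing clones from each of two capture and three column pools, scoring expression without inducer over expression with it, both corrected by a constitutive fluorophore. The column pools will probably look useless, because nothing made them switch. I mustn't drop them for that. Once I keep meeting the same capture sequences, my last 900 slots go to column rounds eight and ten. Using 3/f, I'd have 95% odds of catching something as scarce as one in 300.

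This rests on sparse evidence, and yeast performance may not transfer. I'll retransform standouts, try different closing stems and compare both arms' finalists in CHO cells.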